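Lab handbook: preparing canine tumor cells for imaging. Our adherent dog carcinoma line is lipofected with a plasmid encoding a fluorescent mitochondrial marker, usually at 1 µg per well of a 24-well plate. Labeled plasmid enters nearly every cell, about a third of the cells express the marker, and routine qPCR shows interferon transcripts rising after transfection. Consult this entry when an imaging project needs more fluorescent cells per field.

1. Set up triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid. Uptake is already good, and surplus DNA may trigger defenses that shut down expression. The best dose could be tenfold below our usual one.
2. Give every well the usual lipid volume. Preserving the customary ratio would leave the low doses with very little reagent.
3. Leave out empty vector. It is foreign DNA too and may erase the gain, though this is untested.
4. Record percent positive, brightness and viable count at 24 and 48 hours, since these can peak at different doses. Adopt the lowest dose on the plateau that is bright enough to image.
5. Measure interferon lambda transcripts with canine primers across the series, including lipid alone. Downstream antiviral genes can stay high even when the dose falls.

Treat the outcome as open until you have run the plate. The approach rests on narrow evidence from human PC-3 cells, and any improvement could also reflect better complexes at the higher lipid-to-DNA ratio.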